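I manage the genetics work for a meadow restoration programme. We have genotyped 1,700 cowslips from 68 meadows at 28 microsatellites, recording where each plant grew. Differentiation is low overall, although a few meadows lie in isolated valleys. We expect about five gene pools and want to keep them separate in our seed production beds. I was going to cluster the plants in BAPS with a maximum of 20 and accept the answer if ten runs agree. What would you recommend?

What stands out is that an isolated meadow contributes only about 25 of your 1,700 plants and probably differs little from the rest. In BAPS, the maximum K also limits how finely the sample is divided at the start. At 20, those plants may begin inside a much larger cluster and never be separated. All ten runs could agree on the same inferior partition.

1. Cluster groups of individuals first, with meadows as the groups. Ten runs at a maximum of 30 are a reasonable start. Arranging 68 units is a far easier search.
2. Write down the best log marginal likelihood (logML). Any grouping of meadows is also a grouping of plants, so the best plant-level partition must score at least this well. Keep the plants, loci and likelihood model identical throughout.
3. Cluster individual plants, with replicates. If their best logML is lower, meaning more negative, the search has missed the optimum. Under a uniform prior, the odds favouring partition A over B are exp(logML_A − logML_B).
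4. Increase the maximum in big jumps, such as 100, 300, 500 and 800, spreading runs across computers if necessary. Stop when the score has reached or passed the meadow score and no longer improves. Levelling off below it is not convergence. These particular values rest on limited evidence, so follow your own scores.
5. If your version permits, also launch a plant-level search from the best meadow partition. This can succeed with a modest maximum.
6. Retain the top-scoring partition and compare membership between the two routes. Estimate admixture only afterwards, and report every maximum tried with the scores at both levels.

If past sowing has mixed the meadows heavily, their score is a weak test, so rely on raising the maximum. Passing it never proves a global optimum. Before giving a small cluster its own bed, check that it is not simply one family.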